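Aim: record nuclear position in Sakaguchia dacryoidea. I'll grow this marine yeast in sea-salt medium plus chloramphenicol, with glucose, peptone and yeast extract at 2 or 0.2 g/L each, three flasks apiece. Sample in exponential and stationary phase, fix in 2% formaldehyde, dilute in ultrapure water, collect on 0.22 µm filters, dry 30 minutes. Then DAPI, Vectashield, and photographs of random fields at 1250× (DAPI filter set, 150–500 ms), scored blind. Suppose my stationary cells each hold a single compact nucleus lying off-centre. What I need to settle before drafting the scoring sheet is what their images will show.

DAPI enters fixed cells and becomes roughly twenty times more fluorescent on binding AT-rich DNA, so the signal is strongest where DNA is concentrated. Formaldehyde holds the nucleus in place, and the fixed, walled cells should keep their shape through dilution and brief drying. Vectashield slows fading during photography.

Could the cells' own fluorescence hide the nucleus? It would have to rival a whole stained genome packed into a spot roughly 1–2 µm across. This is a red yeast, but its carotenoids barely fluoresce. Much of the soluble NAD(P)H is lost on fixation and dilution, and 2% formaldehyde adds little background. At 150–500 ms, what remains should be a faint, diffuse glow, which will help me see the cell outline.

The stationary-phase images should therefore show one bright, compact blue spot per cell, displaced from the centre of a much dimmer cell body, in both media. Mitochondrial DNA may appear as small, fainter specks that are easy to tell from the nucleus. Some nuclei will look central because their displacement lies along the viewing axis, but the population should be predominantly off-centre.

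The scoring sheet will have columns for image code, budding state, number of nuclei, nuclear shape (compact, elongated or diffuse) and position (central, off-centre or unscorable). After decoding, I'll summarise by flask, expecting the usual stationary-phase entry to be a single, compact, off-centre nucleus.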